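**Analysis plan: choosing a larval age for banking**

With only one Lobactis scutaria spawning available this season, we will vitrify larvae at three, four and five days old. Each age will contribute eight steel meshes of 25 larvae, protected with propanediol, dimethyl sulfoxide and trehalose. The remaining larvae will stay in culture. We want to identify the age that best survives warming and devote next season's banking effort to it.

**Rationale.** Five-day-old larvae treated this way yield normal-looking swimmers of roughly one third to one half the usual volume. Fragmentation is the probable cause, so the age with the most swimmers need not have the most survivors. The loss cannot be assumed to be the same in younger larvae, so we will measure every age.

**Counts.** At 24 hours after warming, we will count normally shaped, directional swimmers and exclude stationary, spinning and irregular bodies.

**Volumes.** Each group will be photographed alongside untreated batchmates of its own age, using a stage micrometer and a shallow well with a flat meniscus. Fitted ellipses will give V = (4/3)πb²c, where b is half the major axis and c half the minor. We will compare histograms and medians, without using volume to adjust counts.

**Decision.** Each age will be reported as swimmers recovered per larva loaded, with relative volume. Where volumes match controls, we will read the count as survival. If the leading age gives undersized swimmers, we will vitrify some larvae singly and check their separate wells for multiple swimmers before choosing it.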